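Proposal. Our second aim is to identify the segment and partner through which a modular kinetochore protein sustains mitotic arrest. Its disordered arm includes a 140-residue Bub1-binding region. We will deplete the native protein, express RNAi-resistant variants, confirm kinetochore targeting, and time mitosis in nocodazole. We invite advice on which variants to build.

Review. You want to assign a job to one section of an arm whose sections may depend on each other. Wholesale removal of one can knock out the next, even with expression and targeting preserved. Early mitotic exit after deleting all 140 residues could therefore implicate Bub1 when the essential element lies just outside them.

Please specify consecutive deletions of roughly 20 residues over the region and both sides of it. Add nested arm fragments, each joined to the targeting domain, and ask whether any sustains arrest without the region. Wherever a short deletion abolishes arrest, restore the length with unrelated residues. Recovery would indicate a probable spacer for arrest, though chromosome alignment would need its own test. Nominate a partner only after these replacements, and once the necessary segment maps within the smallest active fragment.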